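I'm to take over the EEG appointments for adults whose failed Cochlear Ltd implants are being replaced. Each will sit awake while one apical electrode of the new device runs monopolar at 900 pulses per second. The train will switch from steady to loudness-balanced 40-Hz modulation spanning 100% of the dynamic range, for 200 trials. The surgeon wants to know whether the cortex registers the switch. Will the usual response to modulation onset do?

I should use the onset response as planned. In adults with this stimulation, it usually goes undetected at 25–75% depth, even though most show activity locked to the modulation at 50–75%. That would matter for a threshold search. My stimulus is at full depth, however, where 200 trials reveal both responses about equally often, and the surgeon asks only whether a change registered. I'll drop the 5% of trials with the largest peak-to-peak swings, low-pass at 14 Hz, and test the post-switch waveform with Hotelling's T² at 0.05.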